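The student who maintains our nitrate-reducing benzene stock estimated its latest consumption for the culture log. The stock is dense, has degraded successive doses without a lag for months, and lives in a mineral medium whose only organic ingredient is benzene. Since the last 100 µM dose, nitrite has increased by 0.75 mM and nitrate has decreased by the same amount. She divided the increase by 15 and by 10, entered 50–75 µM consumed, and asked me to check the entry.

A hasty rejection of this entry would discard a sound estimate by treating the stock like a fresh, dilute transfer. In those transfers, other community members can multiply and produce substantial nitrite before benzene is touched, apparently by using vitamins or similar additives. Her culture is already dense and active, and its medium offers no such additives. The usual calculation applies.

The increase in nitrite matches the loss of nitrate, so further reduction of nitrite is not hiding any appreciable consumption. She also correctly used the change since the last dose, which excludes nitrite left from earlier feeding.

Oxidising one benzene supplies 30 electrons, and reducing one nitrate to nitrite takes two. That gives 15 nitrite per benzene, or about 10 when cell synthesis is allowed for. Dividing 750 µM by these yields gives 50 and 75 µM, respectively.

About half to three quarters of the dose has therefore been consumed. I would sign the entry as an estimate from nitrite and continue the normal maintenance routine.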